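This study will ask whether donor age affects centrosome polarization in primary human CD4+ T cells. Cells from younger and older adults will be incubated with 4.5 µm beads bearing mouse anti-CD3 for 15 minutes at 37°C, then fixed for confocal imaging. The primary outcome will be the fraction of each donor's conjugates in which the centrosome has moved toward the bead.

Scoring every conjugate by distance is the customary analysis, but these cells can engulf beads, which can mimic polarization. We will therefore apply fluorescent anti-mouse IgG before permeabilization, with free beads as positive controls. Enclosed beads remain unlabeled. Using actin-stained stacks, we will classify 50–100 contacts per sample as external, deeply wrapped or enclosed. If uptake is rare and similar between age groups, we will score only confirmed external beads, count centrosomes under 4 µm from the bead center as polarized, and report exclusions. Otherwise, we will repeat the assay on flat stimulatory glass.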